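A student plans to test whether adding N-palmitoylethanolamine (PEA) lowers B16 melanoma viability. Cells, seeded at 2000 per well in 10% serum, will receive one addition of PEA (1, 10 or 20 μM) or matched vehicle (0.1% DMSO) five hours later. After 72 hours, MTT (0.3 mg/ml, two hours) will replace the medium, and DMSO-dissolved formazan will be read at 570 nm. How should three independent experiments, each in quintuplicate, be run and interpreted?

One thing to consider over 72 hours is that the cells can hydrolyse PEA to palmitic acid and ethanolamine. Even complete conversion would give only 20 μM palmitate, released gradually into medium containing roughly 30–40 μM albumin with several fatty acid binding sites per molecule. Palmitate toxicity generally needs around 100 μM or more and heavier albumin loading, so it is an unlikely explanation here. Hydrolysis is more likely to shorten exposure and weaken the response, which is legitimately part of testing a single addition.

B16 cells also grow quickly, and crowded controls could mask modest inhibition. Starting with 2000 cells is reasonable, provided vehicle wells remain subconfluent and within the linear range of the assay at reading.

I would run it as planned, on three separate days with fresh dilutions, 0.1% DMSO throughout and cell-free blanks. Look at the wells before adding MTT to confirm that the compound has stayed dissolved and the controls have room to grow. Subtract blanks, average each set of five wells and express it as a percentage of that experiment's vehicle. Analyse the blank-corrected means with experiment as a block, comparing each dose with vehicle by Dunnett's test (n = 3). A reproducible, concentration-dependent fall would show that adding PEA lowers viability as measured by MTT, meaning fewer or less metabolically active cells. You would need counts or a death assay only to distinguish killing from slower growth.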